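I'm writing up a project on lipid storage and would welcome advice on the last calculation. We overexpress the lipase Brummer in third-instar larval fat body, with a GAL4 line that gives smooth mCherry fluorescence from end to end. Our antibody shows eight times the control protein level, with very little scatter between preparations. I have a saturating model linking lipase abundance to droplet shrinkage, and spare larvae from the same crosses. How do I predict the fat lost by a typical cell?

Your prediction depends most on how many cells actually contain extra Brummer. The mCherry cannot establish that, because another protein under the same driver may accumulate patchily. Tight replicates only show that the average is reproducible.

Use the spare larvae to immunostain Brummer in overexpressing and control fat bodies at the stage you blotted. Pick cells using nuclear and membrane counterstains, then measure their Brummer signal with background removed and no clipped pixels.

Should the whole distribution move upward together, enter eight. If only part moves, draw a boundary from the controls and determine the share above it, f, for each larva. For cells of similar size and baseline, those responders average R = [8 − (1 − f)r]/f, where r is the other cells' level relative to control.

Suppose a third respond and r is 1. Responders would then have 22 times baseline, while your typical cell would have no extra lipase at all.

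Run the model at R and at r, and combine the predicted losses with weights f and 1 − f. Repeat with nearby boundaries to see whether your conclusion holds.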